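The gene ORF2819 gives Listeria a PCR type usually read as lineage I. Some lineage III strains carry it too, inflating lineage I tallies in fruit packinghouses. Repeating the PCR cannot help, because the gene really is there. Categories that a marker supposedly separates may both contain it.

**Apply the idea**

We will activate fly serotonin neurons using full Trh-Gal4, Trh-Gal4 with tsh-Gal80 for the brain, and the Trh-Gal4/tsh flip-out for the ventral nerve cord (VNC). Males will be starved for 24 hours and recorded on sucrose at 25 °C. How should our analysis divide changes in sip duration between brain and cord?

Here too, a marker assigns the categories.

| Part | Listeria | Fly |
|---|---|---|
| Marker | ORF2819 | Trh with tsh |
| Intended group | Lineage I | VNC neurons |
| Also included | Some lineage III | Some brain neurons |
| Error | Lineage I overcounted | VNC possibly overcredited |

The flip-out can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, the former matching sugar-responsive neurons in position. The restricted genotypes may therefore overlap. Even opposite effects would not localise anything, since a small brain subset can oppose the whole.

Report each genotype's effect against its controls, without dividing it between regions. Count SEL and PLP cells in several flies by imaging the tagged effector alongside serotonin. Label longer sips in the flip-out "VNC + SEL + PLP", and shorten that to "VNC" only if they persist with brain expression confirmed absent.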